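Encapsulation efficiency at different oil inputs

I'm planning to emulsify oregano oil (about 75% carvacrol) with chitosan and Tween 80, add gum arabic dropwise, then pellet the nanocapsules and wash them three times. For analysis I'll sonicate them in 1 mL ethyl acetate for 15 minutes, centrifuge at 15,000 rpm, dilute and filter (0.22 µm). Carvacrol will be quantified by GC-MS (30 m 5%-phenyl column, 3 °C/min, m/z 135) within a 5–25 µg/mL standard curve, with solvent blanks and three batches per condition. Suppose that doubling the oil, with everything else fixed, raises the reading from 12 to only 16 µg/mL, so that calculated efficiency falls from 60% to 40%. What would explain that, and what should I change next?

Let's put the mass balance up first. If 12 µg/mL represents 60%, complete capture would read 20. Doubling the oil makes that 40, and 16 out of 40 is 40%. We have captured a third more carvacrol, but only a fifth of the extra input. That is what we expect when fixed amounts of Tween, chitosan and gum arabic have to cover more oil. Droplets become larger or less well coated, and their oil creams away or leaves in the washes.

Could something else be adding to the carvacrol peak? Thymol is the serious candidate because it also gives m/z 135, but a 30 m 5%-phenyl column at 3 °C/min normally separates the two. Cymene and terpinene elute much earlier, and the polymers and intact Tween are not volatile. Even if some thymol overlapped, it would contribute about the same proportion at both inputs. To create this drop, interference would have to inflate the low-oil result by half relative to the high-oil one, which is implausible with the same oil.

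Could extraction be setting a ceiling? Ethyl acetate doesn't dissolve the wall, so sonication might leave some oil behind and lower both absolute efficiencies. However, carvacrol is very soluble in it, and recovery would have to fall by a third at the higher loading to explain the trend. That is unlikely, and a second extraction of the pellet would check it cheaply. Both readings also lie comfortably within the standard curve.

So we read this as a real fall in efficiency as the formulation approaches its carrying capacity. Next, we should hold the higher oil input and double chitosan, gum arabic and Tween together, keeping pH and their ratios fixed and ensuring adequate emulsification. A return to 60% would read about 24 µg/mL, so we should dilute a further twofold to stay mid-curve. If conserving oil matters more than loading per capsule, we should keep the lower input.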